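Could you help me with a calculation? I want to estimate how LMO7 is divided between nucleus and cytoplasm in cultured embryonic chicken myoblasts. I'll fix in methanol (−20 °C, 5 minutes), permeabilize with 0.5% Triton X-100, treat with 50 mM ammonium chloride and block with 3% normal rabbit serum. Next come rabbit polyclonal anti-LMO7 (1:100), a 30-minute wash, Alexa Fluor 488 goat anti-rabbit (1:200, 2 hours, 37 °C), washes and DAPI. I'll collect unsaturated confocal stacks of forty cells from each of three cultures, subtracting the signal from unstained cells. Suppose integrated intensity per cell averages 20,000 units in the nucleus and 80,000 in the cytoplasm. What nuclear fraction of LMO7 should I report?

We can start with the arithmetic: 20,000 divided by 100,000 puts 20% of the fluorescence in the nucleus. To call that LMO7, we need to know what the secondary binds.

Direct sticking of goat antibody is usually modest. But we have blocked with rabbit serum, and our secondary recognises rabbit IgG. Serum contains roughly 10 mg/ml IgG, so 3% supplies about 300 µg/ml, against perhaps 2–10 µg/ml for a purified primary. Washing removes free IgG, but whatever has adsorbed throughout the cells will be labelled along with the primary.

Can we subtract it? Our unstained cells measure only autofluorescence, so this background remains. If it contributed 40,000 cytoplasmic and 2,000 nuclear units, the true fraction would be 31%. If it contributed 15,000 to each, we would have 7%. Background on that scale is plausible here.

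So we shouldn't report a nuclear LMO7 fraction from this staining. We should block with normal goat serum or BSA, restain, and check background with secondary-only and matched nonimmune rabbit IgG controls, ideally confirming specificity by knockdown. Then we divide corrected nuclear signal by corrected total signal. Omitting the primary while keeping the rabbit block would show how badly the original protocol is affected.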